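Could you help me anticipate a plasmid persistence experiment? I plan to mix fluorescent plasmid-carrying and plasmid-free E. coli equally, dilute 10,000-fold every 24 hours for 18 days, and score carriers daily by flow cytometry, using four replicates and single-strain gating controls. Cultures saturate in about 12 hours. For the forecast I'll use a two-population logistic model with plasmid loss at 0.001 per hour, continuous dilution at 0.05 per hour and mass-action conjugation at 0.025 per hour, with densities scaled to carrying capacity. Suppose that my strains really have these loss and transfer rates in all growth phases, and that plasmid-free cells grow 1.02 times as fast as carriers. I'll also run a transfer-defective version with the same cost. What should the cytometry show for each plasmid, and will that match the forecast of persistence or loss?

I picture a carrier's day as about 13 doublings, mostly too dilute to meet partners, followed by 12 crowded hours. It pays its cost while growing and transfers mainly while saturated, which your assumed rates allow. Could that separation reverse the forecast?

Daily regrowth is 9.2 natural log units, so the 2% disadvantage costs about 0.18 per day, and plasmid loss adds 0.024. The model's dilution demands only 1.2 log units daily, understating selection nearly eightfold. It also allows mating all day, whereas the real culture offers roughly 12 to 13 hours at full density, worth 0.30 to 0.33 per day. That still exceeds the combined drain of about 0.21. Transfer would have to be about a third slower to lose the plasmid.

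I therefore expect the forecast of persistence or loss to hold, although the curves will differ. Conjugative carriers should rise from 50% to roughly 75% by day 18, heading towards 80 to 85%, against about 95% in the model. Transfer-defective carriers should fall to roughly 2%, against about 25% and still falling in the model. To match the time courses too, I would simulate the daily dilutions explicitly.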